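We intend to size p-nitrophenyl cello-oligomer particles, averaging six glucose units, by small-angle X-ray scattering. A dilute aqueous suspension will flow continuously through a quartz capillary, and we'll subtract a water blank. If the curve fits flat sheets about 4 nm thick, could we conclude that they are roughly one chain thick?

Radiation damage is the usual worry, but continuous flow keeps replacing the exposed material.

Inferring structure from a plausible thickness does recall a trap in liquid AFM. There, this material gives rigid sheets when dried onto mica and rehydrated, but soft, badly tracked circles of similar height on graphite, which is why mica is the choice. Probably the support reorganises or selects the particles.

Either process requires deposition on a surface, and your signal comes from particles suspended throughout the beam. So yes, the fit would support single layers, since six upright units contribute about 3 nm and the label adds a little. Run the suspension as planned, subtract the blank, and report the fitted thickness.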